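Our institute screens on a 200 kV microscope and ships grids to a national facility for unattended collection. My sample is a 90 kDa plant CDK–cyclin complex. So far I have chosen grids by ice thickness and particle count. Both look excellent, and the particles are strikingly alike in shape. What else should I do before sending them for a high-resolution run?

Use your local instrument to check viewing directions. Look-alike particles may all be facing one way, which ice measurements cannot reveal and tilting at the facility would only partly offset.

Prepare fresh grids at 0.4 mg/mL, with and without 200 µM of the cyclin B1-like cryo-EM additive, a lysine-rich peptide of 21 residues. Its benefit for your complex is unproven. Take 500 or more movies of each preparation through 3D refinement, then compare angular coverage and directional resolution. Ship only grids that yield many views and unsmeared density.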